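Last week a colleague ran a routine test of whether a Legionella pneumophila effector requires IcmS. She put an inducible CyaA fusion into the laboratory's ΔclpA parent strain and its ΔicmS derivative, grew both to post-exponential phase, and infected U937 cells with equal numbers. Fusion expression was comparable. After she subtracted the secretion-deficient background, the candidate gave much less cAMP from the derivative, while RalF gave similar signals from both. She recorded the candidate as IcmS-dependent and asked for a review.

Signals like these arise when CyaA reaches the host cytosol, where calmodulin activates it to make cAMP. With expression and inoculum matched, a lower reading indicates reduced delivery. The question for review is whether that reduction belongs to this effector or affects the whole apparatus.

A general defect does occur in ordinary ΔicmS strains entering stationary phase, because ClpAP degrades the coupling protein DotL. Those strains should be induced in early exponential phase for about 2.5 hours and harvested in late exponential phase, ahead of the loss.

Both of her strains lack ClpA, so neither can assemble the protease responsible. The unchanged export of RalF, which does not need IcmSW, agrees with this and shows that the derivative's transporter was working when she used it. There is no reason to repeat the experiment with younger cultures.

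Her interpretation stands. She should divide the derivative's background-corrected cAMP by the parent's, present that ratio beside the RalF ratio, and report the candidate as IcmS-dependent in this genetic background.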